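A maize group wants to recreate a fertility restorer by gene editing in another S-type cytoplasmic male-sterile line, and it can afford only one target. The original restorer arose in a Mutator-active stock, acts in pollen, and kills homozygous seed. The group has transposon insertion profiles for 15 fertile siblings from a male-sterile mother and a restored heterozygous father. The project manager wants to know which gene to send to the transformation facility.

Question 1. Should the target be chosen only from genes tagged in all 15 siblings?

Answer. No, because that could commit the whole budget to a bystander. Only restored pollen could father these plants, and disabling any of many genes restores pollen. A grain with a fresh mutation can therefore produce a fertile sibling without the father's restorer. More reads would simply confirm the absence. If this occurs independently at rate e, the true gene is excluded with probability 1 − (1 − e)^15. For an illustrative e of 0.04, that is about 46%.

Question 2. How should the group build its shortlist?

Answer. It should find the smallest k for which the binomial probability of at most k exceptions exceeds 95%. At e = 0.04, the probabilities for k = 0, 1 and 2 are about 54%, 88% and 98%. The shortlist therefore includes everything present in 13 or more siblings, ranked by concordance, even when perfect matches exist. Only about 0.4% of unlinked insertions heterozygous solely in the father will qualify. Because e is poorly known, the group should genotype a larger family and adjust it. If later generations are included, absences throughout one branch count as one possible event.

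Question 3. What must happen before the order is placed?

Answer. The group should first confirm noncarriers by PCR and cross them to CMS-S heterozygotes for the original restorer. Ears with normal kernels point to a new, nonallelic restorer, so the candidate survives. Ears with about half defective kernels show allelism and weigh against it.

Next, it should pollinate a carrier with a normal-cytoplasm nonrestorer and identify recombinants between linked candidates. The causal insertion should track with roughly 50% starch-filled pollen.

Last, it should seek independent alleles that restore fertility and fail to complement the seed lethality. A 5′ untranslated region insertion with no phenotype settles nothing, since the gene may still work.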